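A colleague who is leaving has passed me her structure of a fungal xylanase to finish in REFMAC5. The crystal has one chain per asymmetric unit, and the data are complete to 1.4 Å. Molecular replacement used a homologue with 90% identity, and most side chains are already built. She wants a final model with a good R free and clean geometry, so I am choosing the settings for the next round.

I will refine as usual, with riding hydrogens included through MAKE HYDROGEN ALL and the X-ray weight on automatic. Hydrogens become a concern in REFMAC5 at resolutions worse than 3 Å, where they tend to add about half a percentage point to R free. These data reach 1.4 Å, far outside that range. Here riding hydrogens are standard practice, improving contacts and accounting for a little real scattering without extra parameters. The data also define the model well enough without homologue or jelly-body runs, so I will carry on with ordinary rebuilding and validation.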